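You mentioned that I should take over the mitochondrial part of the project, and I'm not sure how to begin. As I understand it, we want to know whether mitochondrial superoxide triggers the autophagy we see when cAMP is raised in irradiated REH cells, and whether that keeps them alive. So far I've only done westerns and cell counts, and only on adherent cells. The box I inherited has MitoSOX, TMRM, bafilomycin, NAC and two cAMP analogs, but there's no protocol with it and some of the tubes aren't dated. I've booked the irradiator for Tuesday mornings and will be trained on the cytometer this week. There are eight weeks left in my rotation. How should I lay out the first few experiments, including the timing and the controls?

Start by reproducing the survival and autophagy effects, then ask whether superoxide comes first and whether removing it matters. Replace the undated MitoSOX, bafilomycin and analogs, make NAC fresh at pH 7.4, and order MitoTEMPO, ascorbate, antimycin A, FCCP and annexin V. Check the analog names, since some favor PKA and others Epac.

- In week 1, learn the cytometer and keep REH at 0.2 to 1 million per mL. Pellet at 300 g for five minutes, and split every Monday for Tuesday's irradiation.

- In weeks 2 and 3, compare vehicle, analog, radiation and both. If you have 8-CPT-cAMP, try 100 to 200 µM, 45 minutes beforehand. Pilot 2, 5 and 10 Gy, read annexin and counts at 24 and 48 hours, and choose a dose giving about half survival. Blot LC3-II at 6 and 24 hours, with and without 50 to 100 nM bafilomycin for the final two hours, to measure flux.

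- In week 4, measure those groups at 1, 4 and 24 hours. Stain separate tubes with 1 µM MitoSOX or 20 nM TMRM for 20 to 30 minutes at 37°C, gating on live cells. Use antimycin to raise superoxide and FCCP to depolarize, each at about 5 µM. TMRM matters because MitoSOX uptake depends on membrane potential.

- In weeks 5 to 7, add MitoTEMPO, starting at 10 to 25 µM, an hour before the analog. Measure superoxide, flux and survival in three independent runs. For comparison with a general scavenger, use 100 µM ascorbate and confirm that it lowers ROS. Avoid NAC with 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP, since either pairing kills even unirradiated REH, apparently independently of scavenging, and mimics lost protection. NAC is usable with forskolin or 8-Br-cAMP. Leave week 8 for repeats and writing.

Test every drug combination without radiation too, and take those sham samples along to the irradiator. If scavenger plus analog kills clearly more than either alone, change the scavenger.

If MitoTEMPO reduces superoxide, flux and protection, that supports the model. Showing that autophagy itself protects needs a ULK1 or VPS34 inhibitor arm, since prolonged bafilomycin is toxic. If protection hasn't reproduced by week 3, try forskolin before moving on.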